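When a potent enzyme and its "dead" mutant both stop yeast growing, it is tempting to declare catalysis irrelevant. But turn expression down, and only the normal enzyme inhibits. The mutant probably keeps a sliver of activity, which strong induction makes sufficient.

Or remove one of three cysteines securing an iron-sulfur cluster. After chemical rebuilding, the protein can look almost normal, probably because the reagents are plentiful enough to fill a damaged site. Each time, plenty seems to compensate for a defect that we took to be total.

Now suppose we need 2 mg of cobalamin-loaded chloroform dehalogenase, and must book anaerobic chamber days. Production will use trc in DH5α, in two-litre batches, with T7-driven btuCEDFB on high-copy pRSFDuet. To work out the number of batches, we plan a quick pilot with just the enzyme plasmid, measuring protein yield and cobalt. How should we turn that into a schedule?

Scaling straight up assumes that a crippled component equals a missing one. The uptake operon without T7 polymerase is our dead mutant, and copy number stands in for strong induction or surplus reagent. Background transcription probably makes enough transporter to matter. The pilot would underestimate loading, and we could book too many days.

On the limited evidence available, this helper roughly doubles cobalt loading and activity in DH5α. So pilot the actual production strain, with both plasmids, 1 µM hydroxocobalamin and overnight anoxic induction at 15 °C. Don't move to BL21(DE3) for the helper's sake, since trc in DH5α can substantially beat it even without one. Multiply the yield per batch by cobalt per enzyme, divide 2 mg by that figure, and book accordingly.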